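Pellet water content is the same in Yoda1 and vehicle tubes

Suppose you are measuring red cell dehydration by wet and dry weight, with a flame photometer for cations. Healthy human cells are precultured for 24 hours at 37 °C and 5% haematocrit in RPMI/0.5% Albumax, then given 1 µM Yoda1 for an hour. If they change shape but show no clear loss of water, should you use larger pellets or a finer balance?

The likeliest problem is the harvest time. Although shape changes in minutes, dehydration in this medium takes some 6 hours to become evident. Smaller, earlier losses may go unseen.

1. Repeat with harvests at 6 and 24 hours, pairing each with DMSO. Keep an additional harvest at the time of any functional assay, because later pellets cannot describe that moment.

2. Weigh each pellet, dry it overnight at 80 °C and reweigh. The water fraction is (wet mass − dry mass) / wet mass. Then measure potassium and sodium.

3. Test the stock on fresh, washed cells at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. Here, 1 µM Yoda1 dehydrates cells relative to DMSO within 30 minutes at 37 °C. If it doesn't, examine the drug and your measurement.

Adding calcium to RPMI is an unproven fix, as the reason for the lag is unknown. Keep your balance, and conclude dehydration if the late pellets contain less water and have lost more potassium than they gained sodium.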